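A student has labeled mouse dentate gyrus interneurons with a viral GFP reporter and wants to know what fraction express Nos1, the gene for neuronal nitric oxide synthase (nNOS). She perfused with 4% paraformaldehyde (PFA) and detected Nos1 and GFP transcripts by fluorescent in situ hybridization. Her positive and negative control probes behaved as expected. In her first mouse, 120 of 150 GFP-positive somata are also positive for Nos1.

**Question 1. When does fixation make this kind of overlap misleadingly low?**

The problem arises when an antibody is used to detect nNOS protein. Routine 4% PFA probably masks the protein's epitopes, so correctly labeled hippocampal neurons can appear negative. That situation calls for brief fixation in 1% PFA, checked against 4% tissue stained in the same batch.

**Question 2. Does this student need to change her fixation?**

She does not. Her probes pair with RNA, so the accessibility of nNOS protein epitopes plays no part in her signal. Fixation in 4% PFA is standard for in situ hybridization, and her control probes indicate that RNA is preserved and accessible with acceptable background.

**Question 3. What should she calculate and report?**

She should use the ordinary formula, 100 × double-positive somata / all reporter-positive somata. For this mouse, that gives 100 × 120/150 = 80%. She should repeat the count for each animal, summarize across animals, and describe the result as the percentage of labeled cells with detectable Nos1 mRNA.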